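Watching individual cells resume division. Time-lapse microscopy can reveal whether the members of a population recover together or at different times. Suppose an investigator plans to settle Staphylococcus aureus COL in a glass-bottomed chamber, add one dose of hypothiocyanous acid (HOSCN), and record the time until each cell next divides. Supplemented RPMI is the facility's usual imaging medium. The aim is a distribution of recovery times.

Recovery can be timed only if growth first stops, so the medium matters before any imaging setting does. In mid-log COL cultures, approximately 135–250 µM HOSCN produces a stall of one to two hours in LB. For unknown reasons, even 250 µM produces no notable delay in supplemented RPMI. A film made in the customary medium could thus show uninterrupted division despite a fully active oxidant.

Those figures describe bulk cultures. A chamber holds cells at a different density, so the usual dose of 176 µM at an OD540 of 0.5 is only a starting point. Load chambers with mid-log cells in LB, and apply 0, 94, 136, 176 and 250 µM from one fresh, quantified, enzyme-free preparation. Record phase-contrast images for about four hours. Treat an ordinary LB culture from the same batch to show that the stock works. Count cells that never divide again separately, because the descendants of survivors can obscure partial killing.

The main experiment should then use LB, at a dose that clearly delays division in the chamber while allowing the cells to recover.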